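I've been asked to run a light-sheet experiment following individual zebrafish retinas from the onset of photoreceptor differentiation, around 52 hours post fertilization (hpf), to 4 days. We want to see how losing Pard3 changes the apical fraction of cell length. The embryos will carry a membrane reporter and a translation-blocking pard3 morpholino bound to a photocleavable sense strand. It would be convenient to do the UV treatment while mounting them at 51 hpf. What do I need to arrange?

I need a separate UV session the day before mounting. Uncaging at 30 hpf leaves the apical fraction at less than half its normal value. From about 42 hpf onward, it apparently does little or nothing by day 4. The evidence for that is thin, but I don't want to gamble two days of imaging on it.

First, I'll irradiate at 30 hpf for no less than 20 minutes. I can't assume that 10–15 would do. About half the rods will be lost, so I'll image generous fields.

Second, I'll keep injected siblings away from UV, including short-wavelength imaging light. The cage could leak over several days, which makes them the right comparison. At 4 days I want to see shortened apical domains, normal layers and enough cells left to score.

Third, I'll fix spare embryos for Pard3 staining. An uneventful movie is no evidence against a role if the protein is still present.

What if we later need activation closer to mounting? I'd examine depletion before changing anything, because slow protein loss, poor UV penetration and an effect on progenitors are all just candidate explanations. I'd expose pigmented and pigment-suppressed embryos at 30 and 42 hpf, then stain each set 10 and 22 hours later alongside unexposed ones. If Pard3 fades slowly at both ages, a long head start makes sense. If late exposure clears it only without pigment, I need better light delivery. If it goes quickly but only early exposure alters the cells, I should suspect an earlier developmental role.

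With slow fading, I'd try 24, 30, 36 and 42 hpf and take the last time that works, without counting on any gain.

For this run, I'm scheduling UV at 30 hpf and mounting at 51 hpf.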